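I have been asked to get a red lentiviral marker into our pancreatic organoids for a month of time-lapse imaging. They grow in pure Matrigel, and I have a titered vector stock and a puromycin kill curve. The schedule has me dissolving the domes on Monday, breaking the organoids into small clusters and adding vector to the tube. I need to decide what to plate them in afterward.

Ordinarily I would use pure Matrigel, whose flaw is that almost no lentiviral transduction occurs through it once it has set. If I had to label embedded organoids, I would mix it 1:1 with packed 0.5 wt% alginate microgels, which lets most organoids become positive from vector in the medium. But Monday's clusters meet the vector in a tube, with the domes already dissolved. There is no barrier to remove. I will transduce in suspension, plate in our normal Matrigel, select with puromycin and check the marker before imaging.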